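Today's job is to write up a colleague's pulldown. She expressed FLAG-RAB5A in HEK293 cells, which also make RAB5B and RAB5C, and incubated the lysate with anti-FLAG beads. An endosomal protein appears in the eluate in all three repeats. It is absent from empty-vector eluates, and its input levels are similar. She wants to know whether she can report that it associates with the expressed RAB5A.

The capture is through FLAG, which the endogenous RAB5 proteins do not carry. That determines which controls I need.

Close paralogs cause trouble when an antibody raised against one also recognizes another in native lysate, so that the second protein's partners get credited to the first. Had she used anti-RAB5A, I would want the precipitate probed for RAB5B and RAB5C and the experiment repeated in RAB5A-knockout cells. Here, their resemblance to RAB5A gives the beads nothing to recognize. Her empty-vector sample already contains those paralogs without the tagged bait, and it yields no partner.

I'll read the experiment in the usual way. I'll confirm that the bait was recovered, compare the eluates at the same exposure, and show the inputs alongside. With similar inputs and reproducible recovery only when the bait is present, her conclusion stands.

I'll write that the protein co-immunoprecipitates with FLAG-RAB5A in HEK293 cells. That wording makes no claim about direct contact or whether the other paralogs can also associate. The figure can go ahead.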